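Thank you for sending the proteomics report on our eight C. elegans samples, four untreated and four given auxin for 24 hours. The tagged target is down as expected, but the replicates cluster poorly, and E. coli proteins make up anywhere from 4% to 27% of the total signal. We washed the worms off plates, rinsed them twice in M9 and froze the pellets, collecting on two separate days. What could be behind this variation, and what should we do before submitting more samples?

The likeliest cause is uneven bacterial carryover, possibly compounded by collection day. Two rinses can leave both lawn fragments and gut contents behind.

- To reduce carryover, settle worms by gravity in 15 mL of M9 with 0.01% Triton X-100 and wash three times. Rock for 20 to 30 minutes to clear the gut, then wash twice without detergent and snap freeze. Keep the timing identical across samples.
- Collection days can differ in worm stage and food supply. Match synchronization, density, plate batch and harvest stage, and collect both conditions each day.
- Auxin can thin the lawn, and depletion may delay development or reduce feeding. Seed concentrated bacteria, match any ethanol in the controls, check stages at harvest and include TIR1-only worms with and without auxin if possible. If lawns look thin at around 4 mM, water-dissolved K-NAA may support better growth than IAA or NAA from ethanol stocks. Pilot it alongside IAA before switching, since phenotypes can differ.

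First, reanalyze the existing data. Keep both species in the search, then remove E. coli proteins, renormalize on worm proteins and label a PCA by day, treatment and bacterial percentage. If clustering recovers, you may not need new samples. A day effect can be included in the model provided both conditions were collected on both days. If each condition had its own day, you will need to repeat the collection. Large differences in vitellogenins or collagens would suggest staging.

Before resubmitting a full set, pilot the washes on two or three pellets, looking for a consistently low bacterial share.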